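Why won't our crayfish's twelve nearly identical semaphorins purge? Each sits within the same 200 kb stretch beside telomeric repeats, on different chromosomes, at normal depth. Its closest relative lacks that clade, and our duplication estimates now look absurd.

They most likely won't purge because they're real copies, and I suspect the block is an integrated DNA virus. Crustacean nimaviruses are roughly that size, and some sit in telomeric repeats and carry a semaphorin, which gets annotated once per viral copy. The alternative is a subtelomeric segmental duplication, since chromosome ends exchange sequence. Leftover haplotigs would usually show about half depth, so I'd stop purging before you lose real sequence.

Either explains the estimates. Birth and death models assume independent gains and losses, whereas your gene has probably travelled as a passenger, and gene conversion can make the copies look younger than they are.

I'd proceed in this order:

1. Align the blocks, build a consensus and extend it until both ends appear. Search for viral polymerase, capsid and envelope genes using nimavirus proteins and profiles, as amino acid identity can fall below 30%. Finding several supports a virus, while ordinary host genes throughout favour segmental duplication.
2. Map the consensus back and confirm that each semaphorin lies inside a match. Nonoverlapping matched length divided by consensus length should be about twelve, as should half the number of junctions with flanking sequence.
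3. Confirm the placements. Look for long reads joining each block to chromosome-specific sequence, backed by uniquely mapped Hi-C pairs. Misplaced ends would change the locations, though not necessarily the count.
4. Check the total independently by mapping genomic reads to a reference with all but one copy masked. Expect about twelve times single-copy depth. If that is ambiguous, use digital PCR.
5. Search the relative's raw reads, because subtelomeres are often missing or collapsed in assemblies. If the clade is there, estimate its copy number from depth. Otherwise, use a tree with more outgroups to distinguish gain from loss.
6. Check for intact reading frames, complete Sema domains and expression, assessing the copies together because short reads will rarely separate them. Neither these nor introns exclude a virus. Count fragments and pseudogenes separately.

If the block is viral, report its genes separately, exclude them from host duplication and loss counts, and screen every compared species, since viral copy numbers can differ greatly.

Otherwise, fit the background rate without this family, then compare results with the clade counted as one and as twelve. Do the same for the block's other genes. I'd then report twelve copies within one amplified subtelomeric segment, without dating them from synonymous divergence or inferring adaptation from the count alone.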